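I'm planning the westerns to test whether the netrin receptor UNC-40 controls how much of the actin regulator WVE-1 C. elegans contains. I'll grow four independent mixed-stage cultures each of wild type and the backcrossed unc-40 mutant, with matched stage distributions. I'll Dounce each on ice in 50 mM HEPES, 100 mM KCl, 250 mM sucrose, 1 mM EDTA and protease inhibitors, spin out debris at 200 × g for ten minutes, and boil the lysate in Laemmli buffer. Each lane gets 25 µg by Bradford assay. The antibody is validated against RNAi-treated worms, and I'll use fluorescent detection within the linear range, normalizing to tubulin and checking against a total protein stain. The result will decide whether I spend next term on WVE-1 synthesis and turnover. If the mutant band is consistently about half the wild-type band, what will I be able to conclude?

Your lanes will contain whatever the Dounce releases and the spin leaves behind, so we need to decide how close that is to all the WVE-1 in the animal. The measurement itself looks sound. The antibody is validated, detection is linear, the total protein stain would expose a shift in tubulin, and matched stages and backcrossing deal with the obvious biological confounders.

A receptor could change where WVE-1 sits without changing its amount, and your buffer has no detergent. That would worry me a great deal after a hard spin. Before trusting a slow one, though, we need to ask whether both strains would leave the same fraction of their WVE-1 behind. Even 200 × g can bring down nuclei, large membrane fragments and tissue clinging to cuticle, and without detergent their bound proteins go too. Losing UNC-40 could release WVE-1 from such structures or strand more of it on them, so we cannot assume the direction of the error. If more is stranded, your band could halve while the animal contains as much as ever. Normalizing within the supernatant would not correct that, and four cultures would simply reproduce it.

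So I would not read a consistent halving as evidence enough of reduced abundance. It would show that less WVE-1 is recovered after clearing. Make the deciding measurement on whole animals, by boiling and sonicating an aliquot of each culture directly in SDS sample buffer and loading it without discarding a pellet. If the mutant is still low relative to total protein, start on synthesis and turnover. Otherwise, look for the missing WVE-1 in the pellet.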